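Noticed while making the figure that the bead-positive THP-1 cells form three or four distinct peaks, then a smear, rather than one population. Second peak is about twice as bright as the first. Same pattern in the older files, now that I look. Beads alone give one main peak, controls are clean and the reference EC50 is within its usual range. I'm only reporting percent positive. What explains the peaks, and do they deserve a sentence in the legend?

The peaks are cells carrying one, two, three and four beads, which is normal for this assay. Each bead adds about the same fluorescence, so the second peak is twice as bright as the first. Higher counts merge into a smear because the peaks broaden and crowd together on a log axis. Your single bead-only peak also argues against bead clumps being the main cause.

Percent positive is unaffected as long as the gate sits between the negative cells and the first peak, so there's nothing to reanalyse. For a quick confirmation, overlay the bead-only sample at the same settings, and it should fall close to the first positive peak.

If the figure shows a histogram, I'd add a sentence such as: "Discrete peaks are consistent with cells associated with one, two or more beads; all were scored as bead-positive." The word "associated" covers both surface-bound and internalised beads. If you show only percentages or dose-response curves, you can leave it out.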